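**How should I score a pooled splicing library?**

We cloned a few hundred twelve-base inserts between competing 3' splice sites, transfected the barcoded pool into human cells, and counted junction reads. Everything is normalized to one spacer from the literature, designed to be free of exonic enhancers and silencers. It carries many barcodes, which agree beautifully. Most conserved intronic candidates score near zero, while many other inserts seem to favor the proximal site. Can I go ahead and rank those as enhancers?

**Best answer**

Each score is an insert's effect minus the spacer's effect. If the spacer suppresses the intron-proximal site, true suppressors land near zero and inert inserts resemble enhancers. That could explain your pattern. Intronic motifs are only five to seven bases long, there are hundreds, and an exonic screen can miss them. Between competing sites, they usually suppress the proximal one. Agreeing barcodes establish only precision.

The most important repair is to base your zero on several different sequences.

1. Screen the spacer and all prospective controls, including cloning junctions, against exonic enhancers, exonic silencers and conserved intronic elements. Search every member of each motif family.
2. If you have no intronic catalog, use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. Flag those conserved more often than other words of equal length, by chi-squared test at Bonferroni-corrected p below 0.001.
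3. Add six to nine unrelated twelve-base controls to the pool and transfect in triplicate. You need several because some sequences shift splicing without any recognized motif.
4. Calculate distal reads / (distal reads + proximal reads), and compare the controls with each other. Reclassify any that both matches a motif and shifts as predicted, and disclose this. Leave unexplained outliers visible.
5. Test candidates against the average of the remaining controls, for example by t test at p below 0.01. Judge effect sizes against the spread among control sequences.
6. Repeat against the most suppressive remaining control to see which calls survive.

Until then, describe candidates near zero as indistinguishable from the spacer, with activity unresolved.

The evidence for the usual direction comes from few controls and mostly duplicated motifs. Position, flanks and cell type can change it, so measure your spacer's bias against the panel. Even a robust hit needs separate testing in its native gene.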